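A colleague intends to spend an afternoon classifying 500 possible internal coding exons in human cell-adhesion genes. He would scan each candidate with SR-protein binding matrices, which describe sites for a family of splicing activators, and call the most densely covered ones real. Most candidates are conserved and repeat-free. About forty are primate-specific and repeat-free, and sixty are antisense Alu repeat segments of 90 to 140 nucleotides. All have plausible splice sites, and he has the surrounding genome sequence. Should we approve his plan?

The plan needs revision, chiefly because it ignores the introns. Real human internal coding exons average more enhancers and fewer silencers than pseudo-exons, the unused stretches that resemble them. Their flanks show the opposite pattern, so comparing the two regions separates the classes better. He should also replace the matrices with the combined hexamer lists, ESEcomb for enhancers and ESScomb for silencers, which perform better at this task.

For each list, he should do the following.

1. Retain candidates of 46 nucleotides or more, with introns of 126 or more.
2. Read the sense strand, excluding the candidate's first and last 3 nucleotides.
3. Take positions −120 to −21 of the upstream intron and +7 to +106 of the downstream intron.
4. Find the fraction of positions under at least one motif in the candidate (De) and the pooled intron windows (Di).
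5. Report (De − Di) / max(De, Di), or zero if both are zero.

An enhancer value above +0.136 or a silencer value below −0.216 points toward a real exon. Each is about 70% accurate for equal numbers of mostly ancient human exons with fixed splice sites and repeat-free pseudo-exons. That is roughly ten points better than exon-only scoring for silencers, and a few better for enhancers. If most of his candidates are unused, many positive calls will be wrong.

The two smaller groups need separate handling. Young human exons outside Alu elements have weaker contrast, so he should not reject the forty on low scores. Antisense Alu pseudo-exons of 80 nucleotides or more pass the silencer cutoff on average, although real Alu exons show stronger contrast still. He can rank the sixty against long antisense Alu pseudo-exons, but the accuracy of that comparison is uncertain.

Approve the revised analysis, with the three groups reported separately and RNA confirmation required before any candidate is annotated.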